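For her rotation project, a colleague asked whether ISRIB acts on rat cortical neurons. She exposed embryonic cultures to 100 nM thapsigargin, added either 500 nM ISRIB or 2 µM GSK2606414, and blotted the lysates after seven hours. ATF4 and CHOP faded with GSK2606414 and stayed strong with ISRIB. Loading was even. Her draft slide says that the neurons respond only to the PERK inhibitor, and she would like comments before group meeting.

The slide claims more than the blot shows. ISRIB can partly restore neuronal protein synthesis while sparing ATF4 and CHOP, whereas PERK inhibition restores synthesis and lowers both proteins. Her result is therefore compatible with two active drugs. This separation has thin support and has not appeared in every lab, so she should test it herself.

The missing measurement is translation. She should repeat the treatments alongside vehicle and thapsigargin alone, then label at five hours with 50 µM homopropargylglycine for 30 minutes without methionine. Click detection and MAP2 staining will give a signal per neuron, with cycloheximide defining background. Nuclear ATF4 should be scored separately in MAP2-positive and MAP2-negative cells, because lysates mix neurons with ISRIB-sensitive glia. Loss of ATF4 in parallel HEK293 cultures would verify her stock.

She can then compute (stressor − stressor with drug)/(stressor − vehicle) for both outputs. If this fraction is clearly positive for translation but near zero for neuronal ATF4, the slide should say that ISRIB is active and leaves ATF4 largely intact.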